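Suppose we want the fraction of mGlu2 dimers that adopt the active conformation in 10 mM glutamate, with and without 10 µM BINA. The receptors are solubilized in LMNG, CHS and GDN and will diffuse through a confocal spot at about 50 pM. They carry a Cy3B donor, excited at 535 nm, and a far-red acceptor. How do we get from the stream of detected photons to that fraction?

Begin with where the photons come from. At picomolar concentration the focus is usually empty, so the detectors report a steady background rate b. A receptor crossing for a time t adds a burst at rate s, giving about (s + b)t photons. Bursts are recognizable when s is well above b.

Anything fluorescent in a ligand stock adds to b roughly in proportion to dose. Bench experience, though unquantified, shows that adding BINA does this in mGlu2 samples under 488 nm excitation, which is why an AF488 donor calls for 1 µM. Here the donor is Cy3B excited at 535 nm, where 10 µM BINA is the working dose. The ordinary derivation therefore applies.

1. A crossing packs photons close together, so find bursts with the usual limits on interphoton time and total photon count.
2. Background accumulates with time, so subtract each channel's background rate multiplied by the burst duration.
3. Some acceptor counts come from donor leakage and direct excitation. Remove these to obtain the transfer signal A, and call the corrected donor count D.
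4. The dyes differ in quantum yield and detection efficiency, which the factor γ accounts for. The transfer efficiency is then E = A/(A + γD).
5. Only dimers with both dyes report a distance. Using the count R under alternating red excitation, calculate the stoichiometry S = (A + γD)/(A + γD + R), and keep the population near 0.5.
6. Each retained burst samples one receptor, so histogram E and fit the populations. The estimated active fraction is the area of the active population divided by the total area.

Record glutamate alone and glutamate with the full 10 µM BINA, and report the difference between their active fractions.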